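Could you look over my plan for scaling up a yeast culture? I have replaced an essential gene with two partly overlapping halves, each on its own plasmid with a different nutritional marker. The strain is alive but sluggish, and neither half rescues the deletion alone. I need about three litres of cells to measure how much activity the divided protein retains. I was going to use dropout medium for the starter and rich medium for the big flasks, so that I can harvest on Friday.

Select for both markers all the way through, including the big flasks, even if Friday slips. Survival requires only a working protein. The overlapping halves can probably recombine into an intact gene, freeing cells to drop a plasmid and outgrow the rest. One night in rich medium may yield full-length protein and inflate your activity, whereas continuous selection can keep it undetectable. Get your yield from extra time or volume. Evidence here is limited, and recombinants could keep both markers, so immunoblot each preparation for both halves and reject any containing full-length protein.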